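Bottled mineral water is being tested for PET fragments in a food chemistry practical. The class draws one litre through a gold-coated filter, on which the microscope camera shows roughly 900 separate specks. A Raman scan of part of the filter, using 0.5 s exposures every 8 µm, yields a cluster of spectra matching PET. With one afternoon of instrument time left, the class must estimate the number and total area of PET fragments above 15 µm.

**Why would extending the scan probably give the wrong totals?**

Half a second often yields too little signal to classify a particle's periphery, and sometimes any of it. Area could come out around three times too low. The count could be halved, although it is less predictable because patchy assignment also divides particles.

**How should the afternoon be spent?**

The class should take number and size from darkfield images of the flattened filter. They should detect particles by local thresholding and validate it against several manually marked fields, examining misses and false positives separately. Next, they choose a random n of the N detected particles and collect a library-matched spectrum of about 20 s from solid material near each centre. The PET count and its summed optical area are multiplied by N/n, which is 3 if they measure 300 of 900.

**How can they tell whether their scan really fell short?**

Evidence from different laboratories is mixed, so they should superimpose scan and image, reunite divided particles and take longer spectra from unlabelled specks. Mapped PET area divided by confirmed optical PET area in that region gives their recovery.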